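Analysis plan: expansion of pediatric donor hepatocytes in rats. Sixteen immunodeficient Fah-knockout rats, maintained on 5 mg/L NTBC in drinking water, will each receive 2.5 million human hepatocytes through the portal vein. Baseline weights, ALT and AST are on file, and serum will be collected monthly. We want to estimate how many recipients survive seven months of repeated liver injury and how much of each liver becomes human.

Exposure. Rescue dates will be fixed in advance, because weight loss is an unreliable indicator of liver injury in these rats and a weight trigger tends to act too late. Retrorsine, 30 mg/kg intraperitoneally, will be given on day −14. From day −7, rats will alternate 7 days at 0.2 mg/L NTBC with 4 days at 5 mg/L. Small untransplanted groups will first confirm that our colony tolerates this cycle.

Deviations. Weight loss or clinical signs may prompt early rescue or euthanasia. Any prolonged low-dose phase is a deviation, however well the rat looks, since repeated nine-day phases can be expected to kill about half.

Outcomes. Kaplan–Meier survival will include every recipient, with humane endpoints counted as events. Human albumin will be plotted per rat to reveal stalled grafts. Repopulation will be the human-marker-positive area divided by total tissue area in whole sections from three lobes.

Interpretation. We expect partial humanization. Evidence for the regimen is limited, and our design cannot separate the effect of timing from those of dose and retrorsine.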